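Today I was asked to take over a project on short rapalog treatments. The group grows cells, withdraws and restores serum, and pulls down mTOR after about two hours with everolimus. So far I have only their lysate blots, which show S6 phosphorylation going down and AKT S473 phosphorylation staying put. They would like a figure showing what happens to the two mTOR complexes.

My first instinct is to sketch Raptor falling and Rictor flat, but that borrows a rule about signaling to predict binding. Everolimus can cut the recovery of both partners this early without moving phospho-AKT. A phosphosite sums up kinase activity, phosphatases and feedback, while my beads retain whatever holds together in detergent. I should expect two decreases, and using Rictor as my steady reference could hide both.

I need three arms: starved, refed with vehicle and refed with drug. Serum can lift the Rictor signal by around thirty percent, so without the starved arm I would struggle to tell a prevented rise from a loss of what was already there.

I'll starve for twelve hours, add drug at hour eleven, and keep it on through an hour of refeeding. Five minutes of serum would suit AKT, but the complexes can take much longer to respond.

Every lysate has to supply the Raptor, Rictor, phospho-S6 and phospho-AKT measurements, so the old blots won't do. I'll divide each partner by the mTOR actually precipitated, then divide that number for drug by the one for vehicle. A modest drop could vanish in the noise of one Western, so I'll budget for at least four matched biological repeats.

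If Rictor falls, I'll reverse the pull-down and look for mTOR. Denaturing blots will help rule out a hidden detection epitope. I also want an ATP-competitive inhibitor, titrated to the lowest dose that suppresses substrate phosphorylation. If it silences AKT S473 and leaves the partners attached, simply stopping the kinase can't explain my result.

The legend should say "reduced recoverable association." I can't claim lost mTORC2 signaling or separation in living cells, since a loosened complex might break only in my tube. The mechanism is unknown and the detailed evidence comes from one fibroblast line in digitonin, so my own repeats must establish whether it holds here.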